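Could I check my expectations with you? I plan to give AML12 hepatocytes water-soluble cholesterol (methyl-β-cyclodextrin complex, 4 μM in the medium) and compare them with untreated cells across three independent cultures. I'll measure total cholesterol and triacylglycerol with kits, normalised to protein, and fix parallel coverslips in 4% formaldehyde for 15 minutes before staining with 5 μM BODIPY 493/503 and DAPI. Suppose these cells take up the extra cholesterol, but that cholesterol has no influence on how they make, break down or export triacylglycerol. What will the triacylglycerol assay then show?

Let's start with the amounts. At 4 μM cholesterol, 2 mL of medium supplies 8 nmol, against roughly 10 to 20 nmol already in a confluent six-well culture. We can therefore expect a modest rise in cell cholesterol, limited by supply.

Could the cyclodextrin move triacylglycerol by itself? These complexes contain roughly ten cyclodextrins per cholesterol, giving us about 40 μM carrier. Substantial membrane extraction usually takes millimolar concentrations, around a hundred times more, and our carrier arrives already loaded. Triacylglycerol also sits in internal droplets, beyond its reach, so a measurable carrier effect is unlikely.

Next, could stored cholesterol masquerade as triacylglycerol? Cells esterify some of the surplus and pack it into droplets, where BODIPY stains both lipids. The usual triacylglycerol kit, however, measures glycerol released by lipase, and cholesteryl esters contain none. This small dose should also leave our protein denominator unchanged.

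So we expect triacylglycerol per milligram of protein to be the same in treated and untreated cells, within assay scatter. Total cholesterol should rise modestly, and any extra BODIPY staining would reflect cholesteryl ester storage.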